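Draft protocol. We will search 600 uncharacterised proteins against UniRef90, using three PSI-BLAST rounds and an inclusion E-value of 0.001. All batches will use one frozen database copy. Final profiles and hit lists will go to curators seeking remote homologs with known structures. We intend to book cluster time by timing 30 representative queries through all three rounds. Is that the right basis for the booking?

Comments. Database updates between batches won't matter, because the copy is frozen. More interesting is the reliance on the last and broadest stage of a search, where distant relatives probably dilute features peculiar to the query. In secondary structure prediction, raw profiles from rounds 1 and 2 together can do better, which would change the booking, although evidence across labs is mixed and such projects should check for themselves.

That drawback requires the profile to be used as a description of the query's local structure. Your curators want the distant relatives themselves, and stopping early could lose them. Three rounds are an appropriate basis.

1. Time the 30 queries through the full search.
2. Multiply by 20 and add your normal scheduling margin.
3. Run all 600 as drafted, and deliver the final profiles and hits.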